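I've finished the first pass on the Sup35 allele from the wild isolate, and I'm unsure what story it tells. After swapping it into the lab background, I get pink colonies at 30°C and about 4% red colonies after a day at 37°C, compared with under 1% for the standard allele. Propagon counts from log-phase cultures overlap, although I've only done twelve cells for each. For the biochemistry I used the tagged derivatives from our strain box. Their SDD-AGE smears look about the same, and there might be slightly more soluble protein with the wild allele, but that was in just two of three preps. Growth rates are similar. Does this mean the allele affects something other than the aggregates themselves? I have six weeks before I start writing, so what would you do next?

Not yet. Your best lead is prion loss at 37°C, and aggregates could look normal in unstressed cells yet transmit poorly in heat. I'd do the following.

1. Spend two weeks repeating the loss assay with three independent strains per allele carrying the same [PSI+] variant. Score about 1,000 colonies each, track generations, and confirm that reds are [psi-].
2. Meanwhile, check whether the tagged derivatives co-express an NM fragment, which can sometimes erase a size difference, even at single copy with matching sequence. Run untagged strains beside them on SDD-AGE with a Sup35 antibody, and trust the untagged pair. If you need a tag, use a full-length version that reproduces that result.
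3. Use weeks three to five for SDD-AGE, solubility and propagon counts (30 or more cells) before and after heat. Steady-state counts can miss mild defects, so if sizes still match, follow propagon recovery in untagged strains after about 12 hours in 3 mM guanidine.

Larger polymers with fewer or slower-recovering propagons would suggest impaired fragmentation, while similar averages with more variable counts would suggest unequal partitioning. Reproducible heat-sensitive inheritance is worth writing up even without a mechanism.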